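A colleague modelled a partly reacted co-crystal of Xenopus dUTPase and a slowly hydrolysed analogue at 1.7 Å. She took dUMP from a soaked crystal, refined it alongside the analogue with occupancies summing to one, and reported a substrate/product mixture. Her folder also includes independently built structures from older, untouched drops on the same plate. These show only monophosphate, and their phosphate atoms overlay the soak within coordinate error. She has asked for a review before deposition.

The older co-crystals give the same phosphate pose as the soak, and that settles the choice of reference. Her dUMP coordinates are appropriate.

Borrowing from a soak causes trouble when product made in the lattice keeps its post-inversion pose while added product relaxes into another. The borrowed model then lacks an oxygen on the attack axis, and the leftover peak can pass for an intermediate. Here, product from the completed reaction sits just where added product does. Because those structures were built independently, the agreement was not inherited from a shared ligand model. Swapping references would change nothing, and no further crystals are needed.

She should proceed with the normal validation. Both phosphates should remain tetrahedral, and the substrate occupancy should agree with the density of the β- and γ-phosphates. Those groups should be weaker than the α-phosphate, with B-factors that become reasonable at the refined occupancy. If the attacking water is correspondingly weak and the final difference map is clean around phosphorus, she can deposit the mixture as modelled.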